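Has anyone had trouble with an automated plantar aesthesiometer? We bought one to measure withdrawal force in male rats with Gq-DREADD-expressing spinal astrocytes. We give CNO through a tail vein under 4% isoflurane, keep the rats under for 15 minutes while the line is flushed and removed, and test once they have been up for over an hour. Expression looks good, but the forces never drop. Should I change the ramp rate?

Change the dosing first. Astrocyte activation appears to strengthen nociceptive synapses when touch and movement accompany its first minutes, and to weaken them otherwise. Your rats spend that period unconscious, so there may be no hypersensitivity for any instrument to detect, however alert they are later.

Inject habituated, awake rats intraperitoneally and let them roam immediately for at least 15 minutes. Evidence is limited, so compare this with anesthetized intraperitoneal dosing, including control-vector rats in both conditions. A receptor-dependent drop only after awake dosing would implicate the anesthesia.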